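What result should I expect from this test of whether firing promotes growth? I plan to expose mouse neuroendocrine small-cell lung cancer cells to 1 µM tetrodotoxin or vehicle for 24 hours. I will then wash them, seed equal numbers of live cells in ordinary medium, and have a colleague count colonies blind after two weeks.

The obvious fear is that deaths during treatment will skew the count, but seeding equal numbers of live cells covers that. Less obvious is the fortnight in which nothing is measured. Cells go on adjusting after a perturbation, and an early difference can close or change sign. In blood cultures, low oxygen lowers natural killer cells' interferon response at three days but appears to raise it at seven, probably because dividing controls lose output.

Your early difference is the loss of firing, and it ends at the wash. Analogy alone can't say how far recovery goes, but with these cells you should expect more colonies than with vehicle. They probably compensate during the block and fire excessively afterwards, giving the false impression that firing limits growth.

Since washout can act as stimulation, add wells in which 1 µM tetrodotoxin stays for the full two weeks, including medium changes. Those wells test whether firing is needed, and should yield fewer colonies. Also blot for the activity marker phospho-CREB before treatment, under block and repeatedly after washing, looking for a rise above baseline.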